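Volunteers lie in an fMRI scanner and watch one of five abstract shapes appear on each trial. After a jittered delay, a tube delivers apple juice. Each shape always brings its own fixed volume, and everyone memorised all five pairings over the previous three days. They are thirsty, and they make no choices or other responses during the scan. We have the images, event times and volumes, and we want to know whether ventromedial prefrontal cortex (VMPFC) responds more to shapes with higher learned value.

Start from how the signal could arise. Write the cue response on trial t as

y(t) = a + bV(t) + gC(t) + e(t),

where V is learned value, C is confidence in having chosen correctly, and e is unrelated noise. Regressing y on V alone estimates Cov(y, V)/Var(V). Substituting for y gives

slope = b + g × Cov(C, V)/Var(V).

When people learn by choosing between options, they feel surer as the chosen value rises, and VMPFC activity also rises with confidence. The second term is then positive, so a value effect can appear even if b is zero. Such tasks need a confidence rating on every trial, with both variables z-scored and competing in one model.

Here, the volunteers choose nothing. There is no decision to be confident about, so C drops out. Certainty about the outcome does not take its place, because the smallest volume is as predictable as the largest. The slope reduces to b, and the usual analysis follows.

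1. Set V to the volume that each shape predicts. With fixed, thoroughly learned outcomes, the update V ← V + α(R − V), with learning rate α, has already settled at the delivered volume R.
2. Z-score V within each participant and run.
3. Build a general linear model with a cue regressor modulated by V and a delivery regressor modulated by volume. The jittered delay helps to separate anticipation from receipt.
4. Convolve these with the haemodynamic response, and add drift and motion regressors, since swallowing moves the head.
5. Average each person's cue value coefficient within an independently defined VMPFC mask.
6. Test these averages against zero with t = mean/(SD/√n), where n is the number of volunteers.

A reliably positive coefficient supports the ordinary reading, that VMPFC responses grow with the reward a shape predicts.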